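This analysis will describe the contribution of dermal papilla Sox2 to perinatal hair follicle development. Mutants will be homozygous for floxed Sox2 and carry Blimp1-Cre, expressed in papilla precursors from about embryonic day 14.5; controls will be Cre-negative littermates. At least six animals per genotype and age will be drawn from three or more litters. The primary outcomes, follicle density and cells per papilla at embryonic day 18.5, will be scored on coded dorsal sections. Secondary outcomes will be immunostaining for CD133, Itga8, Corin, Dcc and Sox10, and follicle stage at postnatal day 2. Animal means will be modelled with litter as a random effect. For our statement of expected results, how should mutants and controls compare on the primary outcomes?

I start with what Sox2 would have to do to move these outcomes. It marks the condensates and papillae of guard, awl and auchene follicles, whereas zigzag follicles form papillae without it, so it is not a general requirement for building one. Follicle spacing and condensate assembly depend mainly on Wnt, Eda, FGF and Shh signalling. The established role of papilla Sox2 lies more in tuning signals to the overlying epithelium, affecting hair shaft growth and pigmentation.

Could late or incomplete deletion conceal a requirement? Guard follicles are already being specified at E14.5, so their number says little about Sox2 in initiation. However, they are a small minority of follicles by E18.5. Second-wave papillae should have roughly two days or more to lose the protein, and residual Sox2 would have to persist in a large share of their cells to conceal a maintenance defect. That seems unlikely, and Sox2 staining of adjacent sections would confirm the loss. The timing limits claims about the earliest steps without changing my prediction.

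I also consider that Blimp1-Cre acts in the germline, so a parent carrying both Cre and the floxed allele can transmit a deleted copy, including to Cre-negative pups. This would blur the comparison only if losing one copy already impaired follicle formation substantially. Sox2 heterozygotes have broadly normal coats, so I would genotype for the deleted allele but expect little effect on these counts.

For the statement, I would predict that mutants and controls will have similar follicle density and similar numbers of cells per papilla at E18.5. That would support Sox2 being dispensable for these features once Cre has acted, while leaving room for changes in papilla markers or later hair growth.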